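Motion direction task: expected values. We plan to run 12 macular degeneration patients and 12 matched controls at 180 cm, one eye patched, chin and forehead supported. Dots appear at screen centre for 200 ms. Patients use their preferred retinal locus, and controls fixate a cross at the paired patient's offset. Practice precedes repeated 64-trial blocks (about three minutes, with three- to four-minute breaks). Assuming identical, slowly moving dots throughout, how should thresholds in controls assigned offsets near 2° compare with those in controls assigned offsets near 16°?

Direction discrimination depends on dots moving far enough to drive direction-selective neurons. Receptive fields enlarge with eccentricity, and the minimum speed needed to see direction rises. Slow dots travel only a short distance in 200 ms, so an unscaled stimulus gives a weaker signal farther from the fovea.

Holding gaze 16° off centre could conceivably add fixation error, but this is well within the normal range of steady gaze. Drift during one presentation should be roughly 0.1° or less, much as it is near straight ahead, and even a 1° fixation error is small beside the 14° separating the conditions. Head support and short blocks with rests leave little reason to expect a meaningful contribution from gaze strain.

Controls near 16° should therefore have higher thresholds, meaning poorer direction discrimination, than controls near 2°. The gap will depend on dot size and speed, growing as the speed approaches the peripheral motion limit. This is the normal effect of eccentricity, and each control provides the appropriate baseline for the paired patient.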